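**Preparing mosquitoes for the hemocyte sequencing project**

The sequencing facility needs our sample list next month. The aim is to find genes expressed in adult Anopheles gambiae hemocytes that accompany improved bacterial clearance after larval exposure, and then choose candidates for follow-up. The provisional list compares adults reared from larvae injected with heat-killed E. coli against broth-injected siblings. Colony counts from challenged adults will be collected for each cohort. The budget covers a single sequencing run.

Build the comparison around larvae injected with live E. coli, and confirm protection before submitting RNA. Heat-killed cells can leave adult clearance unchanged, giving you no benefit to explain.

1. **Deliver about 34,000 live, tetracycline-sensitive cells in 69 nL to early fourth instars.** Verify the dose by plating. Live infection can last into adulthood, which seems to matter.
2. **Add larvae given 1 µm carboxylate-modified microspheres, at 0.2% solids in PBS.** These help separate lasting stimulation from infection. Retain killed, broth and untreated groups, because the persistence explanation remains tentative.
3. **Challenge some five-day-old adults with tetracycline-resistant E. coli.** Plate individuals on tetracycline after 24 hours to exclude carryover. Look for loads reduced by half or more, across three cohorts with at least ten adults per treatment and sex.
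4. **Check unchallenged siblings for surviving bacteria and extra hemocytes.** Either means that expression differences may reflect continuing activation, so avoid calling them memory.
5. **Sequence verified cohorts and their controls, keeping the sexes separate.** Males have roughly half as many hemocytes. Link candidates only to bacterial clearance, which does not imply better survival or malaria resistance.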